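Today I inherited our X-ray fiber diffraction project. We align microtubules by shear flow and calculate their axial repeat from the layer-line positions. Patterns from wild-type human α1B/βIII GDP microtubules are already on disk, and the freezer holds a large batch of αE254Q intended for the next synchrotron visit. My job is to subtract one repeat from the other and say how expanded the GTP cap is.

Diffraction will faithfully measure whatever lattice I supply, so the sample is my main concern. Pure Q curves and assembles too quickly, and it probably shows just half the cap's expansion. The suspected cause is one small defect repeated in every dimer, which switching from electrons to X-rays cannot cure.

I need αE254N as the majority component, beginning at four parts N to one part Q with 1 mM GTP. In our diffraction buffer, I will measure seeded growth across 5–30% Q, with both pure mutants and wild type alongside. A saturating exponential will give me the fraction matching wild-type speed, which must also yield straight filaments with uniform EB3 binding.

Before trusting it, I will check the on-rate, nucleation, persistence length and predominance of 13 protofilaments without glycerol, then verify pellet composition by mass spectrometry. EB3 stays out of the beamline sample because it changes the spacing.

I expect about 2% expansion. Since diffraction pools protofilament classes, I will cross-check against an unsymmetrized 13-protofilament cryo-EM map and describe the answer as a mimic's.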